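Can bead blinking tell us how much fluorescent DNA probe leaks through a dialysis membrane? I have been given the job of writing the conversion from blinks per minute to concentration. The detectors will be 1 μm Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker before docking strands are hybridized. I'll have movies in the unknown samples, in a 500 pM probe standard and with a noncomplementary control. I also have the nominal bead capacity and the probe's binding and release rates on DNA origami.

First I must count sites from the standard movie. These C1 beads, loaded this way, show around a thousandfold fewer sites in blink counting (DNA-PAINT) than their capacity implies, so using capacity would understate leakage by about that factor.

I'll merge consecutive detections into events, subtract control background, and simulate binding with the origami rates until the site number N reproduces each bead's count. N is only an origami-equivalent figure, so I'll keep the same on-rate and imaging settings and calculate each unknown as concentration ≈ events/(on-rate × N × duration).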